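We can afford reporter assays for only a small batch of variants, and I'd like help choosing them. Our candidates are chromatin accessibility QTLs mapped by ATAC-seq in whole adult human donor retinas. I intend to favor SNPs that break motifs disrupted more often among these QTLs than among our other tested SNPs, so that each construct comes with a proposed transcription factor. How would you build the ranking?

Establish the motif list cell type by cell type, because retina-wide enrichment can drown out cone or Müller glia factors and cost you their variants. Take each type's open regions from a published adult retina single-cell ATAC atlas. Limit both QTLs and non-associated controls to those regions, so that local motif abundance cannot masquerade as disruption. Compare motif-altering fractions with Fisher's exact test, adjusting across motifs and cell types. This approach is only lightly validated, so keep the retina-wide hits too. Then prioritize variants altering enriched motifs in regions open where the proposed factor is expressed.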